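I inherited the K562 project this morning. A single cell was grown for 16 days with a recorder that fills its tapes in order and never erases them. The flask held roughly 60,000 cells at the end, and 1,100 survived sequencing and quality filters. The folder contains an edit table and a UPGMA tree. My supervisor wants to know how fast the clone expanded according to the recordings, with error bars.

My first impulse is to keep that tree and let a Bayesian editing model improve its branch lengths. But that shortcut can inflate growth more than twofold. An ancestor can carry only the leading edits common to all its descendants, so a few wrongly grouped cells could make ancestors look almost blank. A model forbidden to move them would pack divisions into the first days. That explanation is unproven, but I don't want the risk.

So I'll go back to the edit table and sample topology and times together with SciPhy in BEAST 2. Each tape gets its own editing rate, insertions get unequal probabilities, and the origin stays at 16 days. I should reserve around two weeks. A random subset would be quicker, with wider error bars.

If I can't get cluster time, I'll rebuild UPGMA using distances that respect edit order, stretch every branch by 16/root height, and fit a birth-death-sampling model without touching those times. I'd have to say that the dates may be early and the error bars ignore uncertainty in the tree. I'd also distrust the stretch if tapes filled early or editing slowed.

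Next comes the sampling fraction. Entering 1,100/60,000 as a constant feels natural, yet it can skew growth, perhaps because the surviving cells aren't a uniform draw. I'll estimate it, treat it as an effective value, and run the fixed version for comparison.

My supervisor gets net growth, r = birth − death, and its interval. The data can determine that difference even though they can't separate birth, death and sampling.

These approaches have had little testing on growth, so I need my own checks. Does exp(16r) land near 60,000? Is ln(2)/r about a day, as expected for K562? If I let growth vary over time, I'll still ask both questions, because an impossible opening burst can produce the right total.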